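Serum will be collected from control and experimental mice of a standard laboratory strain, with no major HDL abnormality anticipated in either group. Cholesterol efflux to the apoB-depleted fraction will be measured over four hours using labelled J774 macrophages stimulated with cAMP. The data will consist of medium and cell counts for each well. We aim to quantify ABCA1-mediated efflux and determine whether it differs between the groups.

The design assumes that ABCA1 accounts for roughly a tenth of the stimulated total: about 1 percentage point, plausibly 0-2, out of 10-12%. Mature HDL accepts cholesterol mainly through other routes, so matching totals cannot establish matching ABCA1 components. Planning around the larger share familiar from human serum could overestimate the signal severalfold and leave the study underpowered.

1. ApoB lipoproteins will be precipitated with 0.4 volumes of 20% PEG 8000. The supernatant will be applied at 2.8%, corresponding to 2% serum.
2. Labelled cells will be incubated for 16-18 hours in the presence or absence of 0.3 mM cpt-cAMP. Each serum will then be assayed for four hours in at least three wells per condition.
3. Both conditions will include serum-free blanks and lipid-free apoA-I. A severalfold increase in efflux to apoA-I will confirm induction. A negligible increase with serum will not be grounds for rejecting a plate.
4. Percent efflux will be computed as 100 × medium counts / (medium + cell counts), and the blank for that condition will be deducted.
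5. The ABCA1 proxy will be stimulated minus unstimulated efflux, presented in percentage points beside both totals. Negative estimates will be retained, since removing them biases the mean upward.
6. Its standard error will be sqrt(s1²/n1 + s2²/n2), from the two conditions' standard deviations and well counts.
7. Pilot variation will determine the wells and animals needed to detect a group difference below one point. The animal will be the unit of analysis.

For any sample lacking unstimulated wells, we will give total efflux and state that its ABCA1 portion was not determined but is likely minor.

The planning range has a narrow evidence base and will yield to our paired measurements. It will not be extended to human serum, purified acceptors, other cells or incubation times, or mice with markedly altered HDL.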